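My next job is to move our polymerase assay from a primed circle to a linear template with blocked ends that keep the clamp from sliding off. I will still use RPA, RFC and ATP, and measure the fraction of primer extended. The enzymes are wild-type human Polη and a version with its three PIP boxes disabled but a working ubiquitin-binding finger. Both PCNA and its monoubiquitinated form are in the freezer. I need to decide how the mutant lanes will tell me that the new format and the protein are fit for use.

The usual approach would treat the binding mutant as a control that must stay flat when PCNA is added, but that is already wrong on our circle. There, with RPA and RFC, this mutant extends less with either clamp than with none. Its ubiquitin-binding finger needs a surviving PIP box to deliver net stimulation.

Whether the inhibition carries over to linear DNA is not established, so I have to find out. I will run both templates together, testing each enzyme at 0.25, 0.5 and 1 nM with no clamp, PCNA and ubiquitinated PCNA. Every clamp lane gets compared with the no-clamp lane for that enzyme, concentration and template. Those baselines must be strong enough to show a loss, and I will check basal activity against a reference preparation.

If wild type is not stimulated on a template, I will troubleshoot that format first. If the circle shows stimulated wild type and a normally active mutant that drops with both clamps, I will keep the protein and record its linear-template response as measured.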